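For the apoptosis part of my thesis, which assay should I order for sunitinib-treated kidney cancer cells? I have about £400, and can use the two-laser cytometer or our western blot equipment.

Order annexin V conjugated to APC or Alexa Fluor 647, with binding buffer and a near-infrared fixable dead-cell stain, assuming your lasers are the usual blue and red. Sunitinib accumulates in cells and fluoresces green, which can spoil the standard FITC kit. Small packs should fit within £400, but check your detectors first. If you lack the near-infrared channel, use 7-AAD and check for drug spillover.

- Start with vehicle and 2.5, 5, 10 and 20 µM sunitinib for 24 and 48 hours, in three independent experiments.
- Pool the floating cells with gently detached ones, because many apoptotic cells are in the medium.
- Apply the fixable stain in protein-free PBS, wash, then stain about 100,000 cells with annexin for 15 minutes. Keep them in calcium-containing binding buffer and run within an hour.
- Include single stains, unstained sunitinib-treated cells and a positive control, such as 1 µM staurosporine for 4 to 6 hours, or longer for resistant lines.

If money remains, buy a small cleaved PARP antibody for a confirmatory blot, since annexin alone does not prove apoptosis. Blotting for cleaved PARP and cleaved caspase-3 is also the better main assay if your second laser turns out to be violet, as drug fluorescence won't affect it, though you lose the percentage of cells dying.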